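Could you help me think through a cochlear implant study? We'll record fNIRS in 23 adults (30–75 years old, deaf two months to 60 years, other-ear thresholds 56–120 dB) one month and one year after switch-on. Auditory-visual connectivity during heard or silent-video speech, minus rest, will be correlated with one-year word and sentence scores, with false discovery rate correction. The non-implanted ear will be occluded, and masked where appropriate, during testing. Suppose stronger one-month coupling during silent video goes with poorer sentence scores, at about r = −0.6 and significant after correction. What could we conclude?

The main question is whether such a varied group could produce the correlation through age, deafness duration or residual hearing. To explain r = −0.6 entirely, a background factor, or a combination of them, would need to correlate at roughly 0.77 with both coupling and sentence scores. These variables usually predict implant outcomes only modestly. Illustrative correlations of 0.4 with coupling and −0.4 with scores would still leave a partial correlation near −0.52. Moreover, if prolonged deafness strengthens coupling and worsens outcome, coupling remains a real marker of that process. Occlusion and masking also limit any direct contribution from the other ear.

Precision is the more substantial limit. With 23 participants, the 95% interval runs from roughly −0.25 to −0.81, and an effect selected from several comparisons tends to be overestimated even after false discovery rate correction. This affects the claimed strength more than the direction.

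The supported conclusion is that, in this cohort, stronger auditory-visual coupling during silent speech, relative to rest, at one month is associated with poorer sentence recognition at one year. It is a candidate early prognostic marker, consistent with cross-modal reorganization or continued reliance on vision. It does not establish that coupling impairs hearing or that lipreading should be discouraged. A scatterplot and adjustment for each clinical variable in turn would show how robust the association is, while individual prediction would need validation in a new cohort.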